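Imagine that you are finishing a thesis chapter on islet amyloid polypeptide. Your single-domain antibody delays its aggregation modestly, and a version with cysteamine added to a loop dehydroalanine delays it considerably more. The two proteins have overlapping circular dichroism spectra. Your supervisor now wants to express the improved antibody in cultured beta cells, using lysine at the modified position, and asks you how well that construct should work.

You should answer that nobody has measured that construct, and that the safe planning assumption is no improvement. It might even fall below the starting antibody.

Why should such similar side chains behave differently? A cell builds the residue in the L configuration. Your flask built it from a flat intermediate and delivered D as well. The benefit might reside in that D population, or in a small change of loop conformation that circular dichroism misses. Both ideas remain hypotheses, and we have little evidence about how common the problem is.

So, before any cell work, purify the lysine protein and split it. Leave one portion alone and send the other through the modification procedure, to learn whether the procedure itself matters. Titrate both beside the starting antibody and the adduct. Use unseeded reactions to assess the nucleation pathways, and about 30% seeds to single out elongation. If lysine affects the same steps equally strongly, go ahead. Otherwise, your chapter should describe an inhibitor that has to be made chemically.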